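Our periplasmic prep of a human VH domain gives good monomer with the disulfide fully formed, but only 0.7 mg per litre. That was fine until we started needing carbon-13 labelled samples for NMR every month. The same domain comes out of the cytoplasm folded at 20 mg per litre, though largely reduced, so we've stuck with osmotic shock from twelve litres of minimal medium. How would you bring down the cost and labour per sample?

Make it in the cytoplasm and form the disulfide after purification. Even at 50% recovery, one litre at 20 mg per litre replaces your twelve, provided that yield holds in minimal medium.

The VH cysteines are buried, so air or peroxide alone will probably do little unless you unfold the domain. Using unlabelled protein first, incubate at 10 to 20 µM in 6 M guanidine, Tris pH 8.5, with 2 to 5 µM copper sulfate, overnight at room temperature with access to air. Keeping it dilute favours the internal bond. Add EDTA, refold by dialysis and collect the monomer by size exclusion. If recovery is poor, try 2 to 3 M guanidine with 1 mM each of reduced and oxidized glutathione, which lets wrong bonds reshuffle.

Copper with peroxide can close buried disulfides in some folded Ig domains, which could save you the refolding. Test an aliquot with 1 mM CuCl₂ and 0.3% hydrogen peroxide overnight, free of reductant and EDTA, at 4 °C or room temperature if needed. Then add EDTA and gel filter. Reject this route if the mass shows side chain oxidation (additions of 16 Da).

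Check oxidation with Ellman's assay in guanidine, since the folded domain hides its thiols. Then confirm the intact mass and overlay a nitrogen-15 HSQC on that of your periplasmic material before committing carbon-13 glucose.

If neither route works well, use CyDisCo coexpression or SHuffle cells to form the bond in the cytoplasm, checking yield and oxidation in minimal medium. If yield is limiting, grow in LB and transfer into a quarter volume of labelled medium an hour before induction.

Once it works, test a freeze and thaw, then make several months' supply in one batch.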